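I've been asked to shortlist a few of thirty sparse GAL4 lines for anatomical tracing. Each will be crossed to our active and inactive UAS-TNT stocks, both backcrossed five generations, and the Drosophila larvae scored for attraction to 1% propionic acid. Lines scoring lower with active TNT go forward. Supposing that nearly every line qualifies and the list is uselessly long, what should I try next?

I could tighten the cutoff, but first I notice that all thirty comparisons reuse the same pair of stocks. If a shared ingredient has an effect of its own, and appears on only one side of each comparison, it returns in every test looking like a fresh discovery. More replicates would just measure it more precisely.

My shared ingredient is the active TNT parent. Any handicap it passes on would count in favor of every driver, and I could spend months tracing irrelevant cells. A little toxin might be made without GAL4, or the insertion might disturb something, though neither explanation is established. The inactive stock can't leak working toxin, and backcrossing doesn't remove the insertion.

This strain does seem able to lower larval attraction unaided, even where wild-type attraction is maximal, so the inactive comparison isn't enough. My next move would be to cross both TNT stocks to the background strain. I'd test those offspring, with the inactive-TNT driver crosses, over several concentrations, trying 5% among them. I'd fix the lowest dose giving robust, similar attraction in all the controls before retesting any silenced larvae.

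Then I'd rerun the candidates with both driverless crosses alongside, plus an unrelated driver, which should leave attraction intact. A line stays on my list only if its silenced larvae score significantly below both its own inactive control and active TNT alone.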